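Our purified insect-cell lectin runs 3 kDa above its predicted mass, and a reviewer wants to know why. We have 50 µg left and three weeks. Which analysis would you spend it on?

I'd spend it on intact-protein LC-MS, with and without deglycosylation. The likeliest explanation is N-glycosylation, since typical insect glycans add about 1 kDa each, and an accurate mass also reveals whether the protein simply migrates oddly.

First check the sequence for N-glycosylation sites, and make sure your prediction includes tags and linkers. Book the facility now, then divide the sample:

1. Use 10 µg for intact mass, reduced and desalted. Additions of about 893 or 1,039 Da per site indicate paucimannose glycans without or with fucose. An uncleaved signal peptide adds roughly 2 to 3 kDa, while the predicted mass means anomalous migration.

2. Use 10 µg for PNGase F digestion under MS-compatible denaturing conditions. Run 1 µg beside untreated protein for a reviewer-friendly gel, and submit the rest.

3. Keep 30 µg in reserve. If the spectrum is unclear, use 10 µg for tryptic LC-MS/MS to identify glycopeptides and check the termini.

A failed PNGase F shift doesn't exclude glycans, because core alpha-1,3-fucose, particularly common in High Five cells, blocks the enzyme. PNGase A on peptides gets around that. If MS isn't available in time, a gel showing a PNGase F shift to the predicted size should satisfy most reviewers.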